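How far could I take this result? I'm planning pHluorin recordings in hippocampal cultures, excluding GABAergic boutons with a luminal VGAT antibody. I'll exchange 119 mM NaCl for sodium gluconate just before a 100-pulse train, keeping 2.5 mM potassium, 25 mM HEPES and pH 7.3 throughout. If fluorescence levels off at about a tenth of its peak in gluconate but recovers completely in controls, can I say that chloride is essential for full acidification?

Best answer: Your claim would rest on one concentration of an ingredient that is only meant to keep conditions steady. At tens of millimolar, such things can take a real hand in the chemistry. People following iron-sulfur cluster assembly by mass spectrometry meet this with ammonium acetate, their standard spray buffer, which retards the reaction, possibly by tying up iron.

In your case the bath's HEPES ends up inside each recycled vesicle. Normally the pump overcomes it. Chloride efflux probably supports the glutamate loading that offsets the charge of pumped protons, so without it pumping stops early and buffering determines where the pH lands. Your plateau, roughly ph 6.3 if internal, would make a helpful ion look essential.

So no, and having the same HEPES in the control doesn't rescue the claim. The mechanism is inferred, but in these cultures the plateau disappears in 5 mM HEPES, or with methanesulfonate even in 25 mM. Record all three anions at both HEPES levels and let the fitted plateau float. Separately, apply MES saline at pH 5.25 immediately after the train and image the protected signal at about 5 Hz, expecting a control time constant near 5 seconds at room temperature. If it lengthens in every low-chloride bath while the plateau comes and goes, say that chloride makes acidification faster.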